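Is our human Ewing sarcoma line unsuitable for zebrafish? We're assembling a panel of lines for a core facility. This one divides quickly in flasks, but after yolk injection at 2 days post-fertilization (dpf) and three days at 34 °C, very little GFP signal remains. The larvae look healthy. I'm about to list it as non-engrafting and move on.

That label would blame the line for what may be a problem of location. Ewing sarcoma can almost disappear from yolk while growing in the perivitelline space. Yolk grafts in general can go up, down, or nowhere, and what holds in one lab may fail in yours.

To find out, split one suspension between those two sites, keep both groups at 34 °C, and image daily. Measure B as tumor area × average fluorescence, including secondary foci, and calibrate it with known cell numbers. Report B(final)/B(0), unless the curve has a peak, in which case give B(peak)/B(0) and B(final)/B(peak).

Continue beyond day 3 if your animal approval allows, since early success need not last. Mouse B16 melanoma in yolk at 31 °C can reach roughly 170% of baseline by then (250% for its tumor-repopulating fraction), only to tumble at 5 to 6 dpf. Dexamethasone protects those grafts, suggesting an immune cause. Your sarcoma may have no such turning point, so list its result by site, temperature, and larval age.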